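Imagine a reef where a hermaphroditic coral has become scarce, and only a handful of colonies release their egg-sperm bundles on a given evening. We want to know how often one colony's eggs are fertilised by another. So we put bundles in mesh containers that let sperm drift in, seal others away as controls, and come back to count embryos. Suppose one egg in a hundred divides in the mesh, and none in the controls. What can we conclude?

Most of you would take zero from one and announce one percent outcrossing. But remember that each bundle brought its own sperm into the mesh. You are trusting the sealed control to show what that sperm does.

In Platygyra daedalea, that trust fails. Its bundles can self in mesh while sealed controls show nothing, and in a sparse spawning that can be enough to explain the entire count. Perhaps sealing suppresses fertilisation. Perhaps colonies differ, or the barrier to selfing weakens as gametes age. The cause is an open question, as is whether other species do the same, so in another hermaphrodite you check for it.

You do that by rearing the larvae and genotyping them along with their mothers and the gravid neighbours. Assign paternity, letting the mother be a candidate father. Selfed larvae carry only her alleles and are less heterozygous. Then multiply total fertilisation by the fraction sired by other colonies.

And if you have no genotypes? Write that outcrossing was at most one percent, and that all the fertilisation could have been selfing.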